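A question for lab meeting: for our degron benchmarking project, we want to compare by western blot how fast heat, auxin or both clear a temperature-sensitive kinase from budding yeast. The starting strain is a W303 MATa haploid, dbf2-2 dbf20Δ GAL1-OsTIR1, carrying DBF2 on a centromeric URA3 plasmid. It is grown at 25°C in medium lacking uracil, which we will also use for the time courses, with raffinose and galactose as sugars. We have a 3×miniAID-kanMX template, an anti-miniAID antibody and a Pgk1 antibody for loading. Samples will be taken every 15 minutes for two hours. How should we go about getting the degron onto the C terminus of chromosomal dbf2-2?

Your cells carry two versions of the same gene, and that matters for targeting. A standard cassette uses homology just before and after the stop codon, and the plasmid probably contains both stretches. Some G418-resistant colonies could therefore carry tagged wild-type Dbf2, which would run at the same size on your blot while giving you the wrong protein's response to heat.

You could evict the plasmid first, but with DBF20 gone, survival would then depend on an already compromised kinase tolerating a tag. That risks failure or selection for suppressors, whereas unwanted plasmid integrants are easy to screen out.

Keeping wild-type DBF2 would spoil a growth or arrest assay, but you are measuring protein clearance. Untagged Dbf2 is invisible to your antibody, and it should keep cells dividing, so treatments are less likely to differ through mitotic arrest. Medium lacking uracil maintains that cover throughout.

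Premature degradation during construction is also a small concern, because glucose represses OsTIR1. Your raffinose and galactose medium will supply it for the experiment. The kanMX marker is fine too, provided it was not used to delete DBF20, and selection on rich medium avoids ammonium sulphate interfering with G418.

I would keep the plasmid and do ordinary one-step tagging, amplifying 3×miniAID-kanMX with about fifty bases of homology on each side, in frame and omitting the native stop codon. Recover and select at 25°C on YPD, adding G418 for selection, then return colonies to medium lacking uracil. Make two checks. First, amplify from upstream genomic sequence absent from the plasmid into the cassette, and sequence the product to confirm both the dbf2-2 mutations and the fusion. Second, use a vector-anchored PCR to confirm that the plasmid copy remains untagged. I am confident this will give you the right strain, although I cannot predict what share of colonies will be correct.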